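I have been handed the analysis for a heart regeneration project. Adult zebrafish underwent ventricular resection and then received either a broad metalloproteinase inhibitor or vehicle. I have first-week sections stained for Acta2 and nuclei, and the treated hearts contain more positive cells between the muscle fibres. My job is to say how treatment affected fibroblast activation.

I cannot get activation from these images. Fibroblasts in this model turn on postnb and fn1a/b while acta2 stays apparently flat, and the inhibitor's extra Acta2+ cells lack a col1a2 fibroblast reporter. For now I will write "more interstitial Acta2+ cells of undetermined identity", explain that caveat, and leave out "myofibroblast-like".

Next I need reporter hearts co-stained for Acta2 and endothelium. Leaving out vessels, I will divide Acta2+ reporter-positive cells by all Acta2+ cells, expecting almost zero. Fibroblast numbers and their postnb and fn1a/b expression will answer the actual question.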